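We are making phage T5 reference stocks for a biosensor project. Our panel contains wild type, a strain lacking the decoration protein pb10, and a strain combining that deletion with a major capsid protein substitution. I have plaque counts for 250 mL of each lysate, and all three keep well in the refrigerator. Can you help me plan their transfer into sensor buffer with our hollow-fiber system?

Reserve most of each lysate until you know that it survives the process. Neither membrane retention nor storage stability establishes tolerance of flow. In T4, losing the normally dispensable decoration protein Hoc together with the vertex protein gp24 can make filtration damaging. That evidence is narrow and may not extend to T5, but it is a reason to test your combined mutant separately.

1. Pilot each strain beside wild type at the intended pressure, flow and number of pump passes. Leave matching aliquots unpumped in sensor buffer for equally long.
2. Plate the input, exchanged material, concentrate and permeate in replicate that day.
3. At each stage, calculate recovery = (titer × volume)/(input titer × input volume).
4. Trace any shortfall. Plaques from the permeate indicate leakage, phage in a rinse indicates holdup, and a declining unpumped control implicates buffer or temperature. Remaining loss confined to a mutant suggests mechanical damage.

Scale up only when repeated pilots supply enough infectious phage. Otherwise, use gravity size exclusion in sensor buffer, collect the void peak and titer it before use.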